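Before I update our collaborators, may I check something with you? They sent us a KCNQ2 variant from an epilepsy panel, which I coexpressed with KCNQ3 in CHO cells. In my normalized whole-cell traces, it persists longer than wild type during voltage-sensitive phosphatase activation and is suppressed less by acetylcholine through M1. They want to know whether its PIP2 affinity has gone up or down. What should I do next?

Look at absolute current first, because a variant can resist both treatments yet need more PIP2. With channel DNA matched, measure variant and wild-type density at +40 mV, with and without the PIP2-generating enzyme PIP5K. For each, divide the mean with enzyme by the mean without. Low basal density, a larger fold increase and full rescue, given normal surface expression, suggest that apparent affinity went down. Report decay and recovery separately as kinetics. Examples of this reversal are scarce, so confirm it by titrating diC8-PIP2 on excised patches.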